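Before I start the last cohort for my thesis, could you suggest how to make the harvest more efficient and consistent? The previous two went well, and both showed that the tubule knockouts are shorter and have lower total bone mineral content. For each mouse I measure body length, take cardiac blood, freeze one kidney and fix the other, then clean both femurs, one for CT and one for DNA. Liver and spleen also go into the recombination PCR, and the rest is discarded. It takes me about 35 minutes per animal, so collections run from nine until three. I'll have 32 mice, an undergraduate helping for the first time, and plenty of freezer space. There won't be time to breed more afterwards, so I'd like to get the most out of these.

The main change I'd make is to stop discarding the carcasses. Body length is mostly spine, and your femurs can't show whether the vertebrae are malformed or have off-target recombination, which is a particular concern if your driver is γGT-Cre. Radiograph each mouse if possible, freeze a vertebra with its disc for PCR, fix the lumbar spine and a tibia, and freeze the remainder at −20°C in saline-soaked gauze. Record trunk, tail and femur lengths separately, noting any tail kinks. If the spine is recombined or malformed, base your kidney argument on the femurs and serum results.

For speed, do the measurements, blood and kidneys yourself, while your undergraduate handles prelabeled tubes, records and bone cleaning after practicing on a spare mouse. Clean instruments between DNA samples, since kidney carryover gives false positives.

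Run eight mice on each of four mornings, balancing genotype and sex, because phosphate and PTH vary through the day. Collect urine first, and freeze serum in small aliquots.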